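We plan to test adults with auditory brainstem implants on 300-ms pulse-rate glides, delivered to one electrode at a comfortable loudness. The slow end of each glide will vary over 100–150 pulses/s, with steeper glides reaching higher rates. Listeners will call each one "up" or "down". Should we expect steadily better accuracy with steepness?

Your steepest stimuli also have the highest average rate. When an unintended attribute pushes a readout the same way as the intended one, the two get confused. For example, a DNA vector with a brighter fluorescent marker can seem better delivered, probably because more cells become visible.

Cochlear implant users often answer "up" because a sound is high, whatever the rove. I suspect that your listeners will too, so steep falls could lose accuracy and make sensitivity look poor.

Check each direction against base rate and steepness, looking for opposite slopes or deteriorating falls. For thresholds, present a reference, then a copy and a reversal in random order, all spanning identical pulse rates, and ask which differed. That should largely remove the pull of height.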